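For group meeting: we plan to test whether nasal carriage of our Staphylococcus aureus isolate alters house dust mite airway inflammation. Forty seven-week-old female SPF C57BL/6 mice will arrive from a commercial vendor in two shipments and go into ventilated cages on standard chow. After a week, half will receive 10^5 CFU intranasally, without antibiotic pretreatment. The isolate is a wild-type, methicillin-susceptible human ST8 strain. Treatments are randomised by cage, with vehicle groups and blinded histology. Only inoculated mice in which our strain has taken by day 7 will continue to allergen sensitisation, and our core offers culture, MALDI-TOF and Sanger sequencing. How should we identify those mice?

Our natural move would be to plate nasal samples on day 7 and confirm colonies by MALDI-TOF, so let's consider what a positive plate would mean. Leftover inoculum is unlikely to explain it, since a week of mucociliary clearance should remove bacteria that have not established. Resident staphylococci such as S. xylosus can resemble ours on mannitol salt agar, but MALDI-TOF separates those species well. Without antibiotics, a human strain may take in only some mice, which costs us numbers without making the positives wrong.

What we cannot assume is that the mice arrive free of S. aureus. SPF status covers a vendor's exclusion list, which often permits this species, and some breeding colonies carry mouse-adapted lineages that pass from mother to pup. Our two shipments could differ, too. A resident strain would give the same culture and MALDI-TOF result as ours, and might also keep ours from establishing. We could then enrol precisely the mice in which inoculation failed, and compare them with vehicle animals that are carriers themselves. Methicillin selection is no help because our isolate is susceptible, and 16S sequencing would not distinguish the strains.

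The core's Sanger service can resolve this through spa typing. The repeat region varies between lineages, and the common mouse-associated ones should be readily distinguishable from ST8. A match is convincing provided that the same type was not already in the animals, which we can establish during the acclimation week.

So we will culture nasal swabs and faeces from both shipments before inoculation, type any S. aureus, and leave carrier cages out before randomising. On day 7 we will culture inoculated and vehicle mice alike, confirm species by MALDI-TOF, and spa type several colonies per positive mouse alongside our stock. Inoculated mice continue only if their nasal isolate matches, and controls must remain negative. Our shipments may well prove clean, but resident carriage is a realistic risk, and we can be quite confident in mice identified this way.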